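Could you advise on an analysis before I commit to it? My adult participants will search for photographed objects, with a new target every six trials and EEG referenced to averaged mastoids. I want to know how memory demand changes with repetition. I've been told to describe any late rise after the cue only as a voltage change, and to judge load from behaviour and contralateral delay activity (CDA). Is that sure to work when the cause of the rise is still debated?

Yes, for judging load it works regardless of the cause. With consecutive searches for a photographed object, adults' voltage at 475–700 ms becomes less negative while response times, errors and CDA fall. The conventional reading, that more positive means more load, is therefore unsafe. Whether a negative slow wave shrinks, or a recognition positivity or lingering N400 effect overlies a steady negativity, is unsettled, but your conclusion will rest on none of those accounts.

Begin with polarity at Fz, Cz and Pz and scalp maps for each stimulus type. Subtract a 200 ms pre-cue baseline, then measure the N2 (200–250 ms, Cz), N400 (350–450 ms) and late window (475–700 ms, Cz) individually, because the N400 has its own repetition effect. Compare presentations 1, 2, 3–4 and 5–6 on these measures and on response time, accuracy and CDA (PO7/8 and P7/8, 300–1000 ms).

You should see performance improve as CDA declines. Present that as strong evidence against growing load, and give the late rise in microvolts as a separate finding.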